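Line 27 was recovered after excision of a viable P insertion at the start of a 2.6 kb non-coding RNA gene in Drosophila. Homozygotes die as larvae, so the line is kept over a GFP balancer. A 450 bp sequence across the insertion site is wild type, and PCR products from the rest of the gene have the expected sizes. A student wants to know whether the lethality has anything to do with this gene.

Excision chromosomes with no transposon remnant can carry indels of just a few bases 1–2 kb from where the element sat.

**1. Do these results establish a precise excision?**

They do not. The read covers only the immediate site, and tiny indels do not visibly shift bands. Blaming an unrelated mutation now could waste a real allele.

**2. What should the student sequence?**

She should use nonfluorescent embryos and sequence overlapping amplicons spanning the promoter, the full transcript and at least 2 kb on either side of the site. Reading the parental insertion stock, background strain and other alleles alongside them exposes existing polymorphisms. Any change unique to line 27 is a candidate and needs confirmation by a separate PCR.

**3. Would finding a small indel settle the cause?**

It would not, particularly as few such alleles have been described. Failure to complement a spanning deficiency and independent alleles would implicate the locus. Transgenic rescue would support the gene assignment without proving that the indel itself kills.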